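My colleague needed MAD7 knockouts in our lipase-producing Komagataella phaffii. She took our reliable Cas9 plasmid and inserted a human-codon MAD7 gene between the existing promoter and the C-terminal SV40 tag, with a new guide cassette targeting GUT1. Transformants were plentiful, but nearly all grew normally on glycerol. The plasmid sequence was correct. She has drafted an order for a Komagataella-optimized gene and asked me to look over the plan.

I would hold the order and replace the SV40 nuclear localization signal first. Although it serves Cas9 well, it can leave MAD7 editing only a few percent of transformants. The signal from the yeast's own Set7 protein can raise that tenfold or more. Host codon optimization, by contrast, can abolish editing and reduce colony numbers. Toxicity from excess nuclear nuclease is an untested explanation, so she should not assume that stronger expression or extra signals will help.

I recommend these steps.

1. Build a reading frame with a start codon, human-codon MAD7, one C-terminal Set7 signal and a stop codon.
2. Run it beside the SV40 version with the same promoter and guide. If possible, pair both signals with several coding sequences. Human-codon versions can differ severalfold, and recoding can change which signal wins.
3. Use the developer's E. coli guide scaffold, flanked by ribozymes.
4. Choose 21-nucleotide spacers beside protospacer adjacent motifs that begin with three thymines, since cytosine-initial motifs hardly work. Try at least two guides, because some fail outright.
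5. Target GUT1 and score 40–70 random transformants per construct for poor growth on glycerol. Record transformant yield as a possible warning of toxicity.
6. Check the best construct at other loci. At disruption frequency p, screening ln(0.05)/ln(1−p) colonies gives a 95% chance of a hit. That means 74 colonies at 4%, or four at 60%.
7. Sequence candidates to confirm frameshifts, because roughly a third of MAD7 edits may be in frame.

Her own comparison matters because the preference for Set7 rests on thin evidence and may not hold with other guides or promoters. It says nothing about N-terminal or doubled signals. Even a good GUT1 editor can miss many other genes, so I would keep Cas9 for routine knockouts wherever licensing and target sites permit.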